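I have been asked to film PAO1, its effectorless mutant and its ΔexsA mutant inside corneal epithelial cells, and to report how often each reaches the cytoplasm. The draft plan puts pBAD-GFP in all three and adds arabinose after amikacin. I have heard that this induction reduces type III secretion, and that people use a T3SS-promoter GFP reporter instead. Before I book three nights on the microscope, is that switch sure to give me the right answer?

It is the right switch, but it won't give me a full census. In PAO1, pBAD-GFP plus arabinose lowers effector secretion in broth, and fewer bacteria show cytoplasmic spread in corneal cells than with the reporter. My best bet is that induction weakens secretion during infection too. With ΔexsA confined to vacuoles, the draft would most likely make the strains look too much alike.

What do I give up? Bacteria with their T3SS off stay dark, which might inflate the share I score as spreading. Can I use host death to reassure myself about either label? No, wild type kills at about the same pace with both.

The effectorless mutant still has working secretion machinery, so it belongs with wild type. ΔexsA cannot turn the reporter on. It can keep pBAD-GFP, with 1% arabinose added 30 to 45 minutes after the amikacin.

I will put the reporter in wild type and the effectorless mutant, leave arabinose out of their wells, and write "among T3SS-expressing bacteria" beside their results.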